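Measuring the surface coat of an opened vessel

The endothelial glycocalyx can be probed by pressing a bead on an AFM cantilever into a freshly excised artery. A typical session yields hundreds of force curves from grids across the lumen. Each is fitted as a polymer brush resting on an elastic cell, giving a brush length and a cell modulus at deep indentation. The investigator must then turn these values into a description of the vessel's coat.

Sort the curves before summarizing them. Such tissue includes bare sites, where the model produces a spurious short length and high modulus. Even a pooled median therefore confuses missing coat with thin coat. Fit a two-component Gaussian mixture to log length and log deep modulus, and call the long, soft component covered. For each animal, state the fraction covered, then the geometric mean length of those sites alone. Discard the other lengths. These labels lack confirmation by staining, so verify that two clusters exist and form patches on the grid.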